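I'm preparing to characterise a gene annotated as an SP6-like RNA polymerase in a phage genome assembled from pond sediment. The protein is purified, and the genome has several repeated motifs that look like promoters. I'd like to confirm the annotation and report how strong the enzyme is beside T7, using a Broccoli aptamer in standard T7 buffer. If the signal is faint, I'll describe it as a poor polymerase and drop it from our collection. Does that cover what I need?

Clear production of the expected RNA in T7 buffer would confirm the annotation. Calling the enzyme poor takes more evidence. Certain mined T7 and SP6 relatives peak near pH 6.5, where their aptamer fluorescence is around two to six times that at the standard 7.5.

Start by building templates with the consensus of your motifs and a few variants, because the promoter can matter as much as pH. Assay each at both 6.5 and 7.5, using the 240-nucleotide Broccoli aptamer and 10 µM DFHBI-1T for 4 hours at 37 °C. Include T7 with its own promoter. Pick a buffer that holds the lower value, since Tris is weak below 7.

Don't substitute pH 7, where most of the gain has already gone. Low readings at both 6 and 7 can also conceal a peak between them.

If you see nothing at 7.5, it isn't established that lowering the pH will rescue activity, so give the promoter variants equal attention. Report both readings as aptamer fluorescence, and decide whether to keep the enzyme on the better one.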